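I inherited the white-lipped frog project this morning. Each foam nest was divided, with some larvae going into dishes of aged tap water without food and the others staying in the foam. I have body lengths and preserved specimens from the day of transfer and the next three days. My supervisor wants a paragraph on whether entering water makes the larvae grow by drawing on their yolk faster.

Lengths won't settle this, because larvae in clean-looking water can be full of debris and passing feces within two days while their nest mates remain packed with yolk. I'll examine every belly in both groups under the dissecting microscope, open the opaque ones, and record yolk, foreign matter and feces separately. Only samples predating ingestion can support a yolk explanation. If a size gap opens later, I'll name both yolk use and feeding as candidates. Evidence that such meals add growth is lacking, so I can't declare feeding the cause either.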